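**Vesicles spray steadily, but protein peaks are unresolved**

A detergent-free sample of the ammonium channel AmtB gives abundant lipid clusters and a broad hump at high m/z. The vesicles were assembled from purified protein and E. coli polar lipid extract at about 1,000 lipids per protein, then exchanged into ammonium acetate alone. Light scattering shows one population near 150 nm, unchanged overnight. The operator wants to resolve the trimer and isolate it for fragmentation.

**Likely cause.** The source is probably failing to disperse the lipid around the channel. The standard remedy for proteoliposomes is a strong supercharger.

**Check before proceeding.** That remedy deserves a second thought when vesicles come directly from cell membranes. With only about 30–50 lipids per protein, such vesicles should need less charging and often aggregate, so 5% glycerol serves as both a mild supercharger and a stabilizer. Here the lipids are bacterial, but the ratio was set at 1,000 during reconstitution. The sample is lipid-rich and stable, and the standard remedy applies.

**Procedure.**

1. Keep the vesicles in glycerol-free ammonium acetate, and reserve an untreated aliquot.
2. Add 3-nitrobenzyl alcohol to the remainder to reach 0.1%. For example, gently mix 5 μL of a 1% stock in the same buffer with 45 μL of sample.
3. Load a fresh emitter. Match its aperture and position across runs, because initial droplet size affects supercharging.
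4. Establish a steady spray and hold the collision cell near 5 V. Increase source desolvation in small steps until a charge-state series appears. Release must occur before the isolation stage.
5. Run the untreated aliquot at the same settings to confirm that the additive improves resolution.
6. Calculate the intact mass and compare it with three AmtB subunits, allowing for bound lipids. Reduce source activation if free monomers dominate.
7. Isolate one trimer charge state and apply combined electron-capture and collisional fragmentation, averaging until the fragments support an identification.
8. In a separate acquisition, eject a subunit and verify that the monomer and remaining dimer account for the precursor's mass and charge.

**If the hump persists.** Confirm that the channel was incorporated, for example by floating the vesicles on a density gradient and running the recovered fraction on a gel. Then revisit the emitter and source settings.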